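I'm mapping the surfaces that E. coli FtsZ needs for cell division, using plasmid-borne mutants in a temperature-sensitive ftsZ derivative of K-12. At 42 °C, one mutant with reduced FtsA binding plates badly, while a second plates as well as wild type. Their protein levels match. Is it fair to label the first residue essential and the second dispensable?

**Accepted answer:** Either label could be wrong. Heated resident FtsZ may persist and outcompete your weak binder for FtsA, even with matched levels. Because FtsZ polymerizes, resident subunits might also carry a defective second mutant in mixed filaments. Move both plasmids, plus wild type, into a strain whose own ftsZ can be shut off. Show on a blot that the host's protein specifically has disappeared, then plate at 42 °C again and label the residues from that result. Labs see bias in different directions, so compare the strains before assuming either effect applies to FtsZ.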